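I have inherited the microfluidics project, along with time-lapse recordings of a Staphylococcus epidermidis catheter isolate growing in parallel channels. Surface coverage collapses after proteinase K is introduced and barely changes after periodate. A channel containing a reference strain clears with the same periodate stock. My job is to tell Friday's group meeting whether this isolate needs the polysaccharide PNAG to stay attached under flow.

A biofilm can depend on PNAG and still survive periodate, probably because oxidation opens the sugar rings while leaving the chain connected. Filming it in a channel doesn't change that chemistry. The reference tells me only that the stock works on that strain, and the protease result leaves room for a matrix needing both components.

So I need to cut PNAG directly. I'll fill replicate channels with dispersin B at 20 µg/ml for 30 minutes at 30°C, then flush them and matched buffer channels at the same rate. I'll include known PNAG-dependent and PNAG-independent strains and calculate percentage removal from background-corrected coverage as 100 × (1 − treated/control).

Clear removal would make this a mixed PNAG and protein matrix. No removal, with a negative anti-PNAG blot, would make it PNAG-independent.

Some labs never see periodate resistance, so I should check our conditions with periodate channels in the same run. If the enzyme hasn't arrived by Friday, I'll say that protein contributes and PNAG's role remains undetermined.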